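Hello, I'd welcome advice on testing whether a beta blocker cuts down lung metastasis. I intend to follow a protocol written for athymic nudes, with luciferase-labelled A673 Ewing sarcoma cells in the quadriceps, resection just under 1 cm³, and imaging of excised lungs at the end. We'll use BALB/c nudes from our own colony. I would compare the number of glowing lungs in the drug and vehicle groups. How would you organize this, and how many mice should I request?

Your switch to BALB/c nudes is the detail that matters most. With A673 grown in muscle, roughly half of untreated mice of either strain develop lung metastases. In athymic nudes these glow in the excised lung, but in BALB/c nudes they are microscopic and imaging misses them. The host probably keeps them small, though differing follow-up times could give the same impression. Your vehicle group could appear free of disease, leaving the beta blocker nothing to improve.

Plan to read hematoxylin and eosin sections from every lung, however dark or normal it looks. Not every lab gets the same result, so test this in your colony first.

Start by making sure the cells light up with luciferin. Take around ten untreated mice through the whole schedule, image their excised lungs, and then fix and section the lot.

If you find tumor in lungs that gave no light, commit to sections. Stain those deposits for luciferase too, and if they lack it, relabel the cells before giving the camera another try.

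If camera and slides match, with several positives, you can keep imaging. In that case, section a sample of dark lungs as you go, including some from drug-treated mice, whose lesions could be smaller.

If the slides show nothing at all, or nothing in a lung that glowed, go deeper into the blocks. Should both methods still find nothing anywhere, revisit the model before testing the drug.

For numbers, use your own incidence on sections as a, the hoped-for treated incidence as b, and m = (a+b)/2. For 80% power at two-sided 5% significance, you need about

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)²

mice per group. Halving an incidence of 40% would take a little over 80 in each. Request the pilot animals now, and size the main order from their slides.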